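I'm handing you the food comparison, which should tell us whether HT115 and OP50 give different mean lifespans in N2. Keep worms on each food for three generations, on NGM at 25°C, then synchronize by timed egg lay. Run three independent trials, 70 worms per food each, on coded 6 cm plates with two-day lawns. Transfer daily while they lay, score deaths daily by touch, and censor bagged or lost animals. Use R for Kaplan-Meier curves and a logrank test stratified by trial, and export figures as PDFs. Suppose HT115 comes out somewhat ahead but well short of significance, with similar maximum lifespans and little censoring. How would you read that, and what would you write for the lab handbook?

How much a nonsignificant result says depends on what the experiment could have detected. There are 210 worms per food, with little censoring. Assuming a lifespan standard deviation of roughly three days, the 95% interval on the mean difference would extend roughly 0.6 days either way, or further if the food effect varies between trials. The numbers are therefore adequate, but what kind of difference can the chosen test see? Logrank is most sensitive when the ratio of death rates stays constant with age. If HT115 worms are ahead on average but both groups finish together, the benefit may lie early, with death rates later converging or reversing. Those later deaths can wash out the logrank statistic even when the means differ appreciably. Its p-value thus sets no limit on the difference the project is meant to measure.

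The question stays open until early mortality is tested. A trial-stratified Wilcoxon test (survdiff, rho = 1) should be specified now as primary, and the mean difference estimated directly. Chosen after the results, it would have to be labelled post hoc and confirmed in another trial.

With only the logrank result, the handbook should read: "In N2 at 25°C, HT115 led OP50 by [D] days (95% interval [L to U]; logrank p = [P]). This test can miss early survival differences. Pending Wilcoxon analysis and confirmation, do not treat the foods as interchangeable."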